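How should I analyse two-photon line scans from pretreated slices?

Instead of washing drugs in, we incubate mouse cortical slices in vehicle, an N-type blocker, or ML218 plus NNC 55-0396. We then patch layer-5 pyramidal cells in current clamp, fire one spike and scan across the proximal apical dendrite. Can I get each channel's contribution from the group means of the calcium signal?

Best answer: Measure the spike at the scan site in every treatment before dividing any means. Use voltage imaging at about 20 kHz or a dendritic electrode, and compare height and width. For uncalibrated dye signals, add wash-in experiments so that each cell supplies its own height reference.

Also add two groups, one with 1 μM iberiotoxin to block BK potassium channels and one with iberiotoxin followed by the N-type blocker. Calculate 1 − (mean with both)/(mean with iberiotoxin). If the blocker increases calcium alone but decreases it here, that supports BK coupling. The fraction applies to the widened spike.

Whatever the microscope or design, 1 − treated/vehicle gives a share only if block is selective and the waveform holds steady. In these dendrites, N-type block can prolong the spike by withdrawing BK activation, so total calcium climbs. Your T-type mixture can cut spike height, so a signal about a third smaller may partly reflect other channels opening less. If height falls, report both changes and try a chemically different blocker.

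These effects aren't consistent across laboratories, so let your own recordings establish their sign and size.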